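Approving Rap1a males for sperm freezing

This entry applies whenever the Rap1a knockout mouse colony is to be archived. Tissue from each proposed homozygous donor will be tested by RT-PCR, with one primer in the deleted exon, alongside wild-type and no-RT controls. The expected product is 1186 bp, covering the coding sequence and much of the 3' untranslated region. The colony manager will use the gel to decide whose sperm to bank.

1. Never reject a donor on a band alone. True knockouts amplify despite clean no-RT controls, because two transcribed Rap1a retrocopies elsewhere in the genome share both primer sites.
2. Digest the products with NlaIV, which cuts only the parent, giving 213 and 973 bp.
3. Run undigested aliquots alongside for comparison, and include digested pure parental product to verify complete cleavage.
4. Confirm that wild type shows both fragments. Hold donors that show them for contamination and genotype checks, and bank sperm from those showing only uncut product.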